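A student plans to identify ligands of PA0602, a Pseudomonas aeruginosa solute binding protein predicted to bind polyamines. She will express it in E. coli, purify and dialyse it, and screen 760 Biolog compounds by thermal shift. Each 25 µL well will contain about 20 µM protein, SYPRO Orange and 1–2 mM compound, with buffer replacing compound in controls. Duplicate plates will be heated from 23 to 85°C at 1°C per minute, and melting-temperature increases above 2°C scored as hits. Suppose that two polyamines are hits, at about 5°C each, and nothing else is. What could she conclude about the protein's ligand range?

She could conclude that PA0602 very probably binds those two polyamines, as predicted, but not that they are its only ligands.

A thermal shift depends on affinity, ligand concentration and the energetics of binding and unfolding, so a genuine ligand can fall below the cutoff. That would matter little if her hits shifted the melting temperature by 15°C, leaving plenty of room to detect weaker binders. Here they give only 5°C, even at millimolar concentration and a 50- to 100-fold excess over protein. With a typical unfolding enthalpy, a compound binding roughly five to ten times more weakly could shift it by less than 2°C. Related polyamines could easily differ by that much, and duplicate plates would simply miss them twice. Compounds absent from the library also remain untested.

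The screen therefore suggests a preference for polyamines without defining its limits. She should confirm both hits by isothermal titration calorimetry and titrate related compounds, including those with small or no shifts, before describing the protein as narrowly specific.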